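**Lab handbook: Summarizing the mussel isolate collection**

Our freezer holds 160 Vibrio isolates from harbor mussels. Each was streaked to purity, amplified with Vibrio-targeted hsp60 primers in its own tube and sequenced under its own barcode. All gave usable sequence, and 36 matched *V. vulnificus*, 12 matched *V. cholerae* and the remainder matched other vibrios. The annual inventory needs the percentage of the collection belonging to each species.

Species amplified together from mixed DNA yield unequal numbers of hsp60 reads per cell. In that setting, *V. vulnificus* and *V. cholerae* tend to be overrepresented, possibly because of primer affinity and their copy on each chromosome. Here, every isolate was amplified separately and contributes one identification, however many reads it produced. Ordinary counting is correct.

1. Check each isolate's match against genome-derived references that include both hsp60 copies, because two different sequences can belong to one pure strain.
2. Enter one species name per isolate, because the isolate is the unit being inventoried.
3. Divide each species' count by 160, since every isolate was identified. This gives 22.5% for *V. vulnificus* and 7.5% for *V. cholerae*.
4. Report those values unchanged. Amplification yield never entered the tally, so adjusting for it would introduce an error.
5. Title the table "Species composition of the isolate collection" and list counts beside percentages, so that readers can see exactly what was counted.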